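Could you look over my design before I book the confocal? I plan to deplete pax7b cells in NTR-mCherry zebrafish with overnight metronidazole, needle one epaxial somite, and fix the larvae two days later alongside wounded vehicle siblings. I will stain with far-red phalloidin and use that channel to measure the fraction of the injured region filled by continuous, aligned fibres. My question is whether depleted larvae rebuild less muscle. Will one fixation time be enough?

Yes, one time point will answer that question. Repeated live imaging becomes necessary when people use mCherry in fibres to measure precursor contribution. Wounding an ablated larva makes some fibres temporarily red, and including those makes the precursors seem to have done more than they did. Your score comes from actin structure in the far-red channel, so a fibre's mCherry content never enters it.

I would run the experiment as follows.

1. Make wounds of similar size at the same somite position in both groups.
2. Fix everyone at the same interval after injury, and stain the groups together.
3. Acquire far-red stacks through the wound with identical settings.
4. Define the region and your criteria for a continuous, aligned fibre in advance, then score coded images using only that channel.
5. Calculate the filled fraction for each larva, and compare the groups with the larva as the unit.

This will measure structural repair at two days, whichever cells supplied it. Book the single session and go ahead with your fixed endpoint.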